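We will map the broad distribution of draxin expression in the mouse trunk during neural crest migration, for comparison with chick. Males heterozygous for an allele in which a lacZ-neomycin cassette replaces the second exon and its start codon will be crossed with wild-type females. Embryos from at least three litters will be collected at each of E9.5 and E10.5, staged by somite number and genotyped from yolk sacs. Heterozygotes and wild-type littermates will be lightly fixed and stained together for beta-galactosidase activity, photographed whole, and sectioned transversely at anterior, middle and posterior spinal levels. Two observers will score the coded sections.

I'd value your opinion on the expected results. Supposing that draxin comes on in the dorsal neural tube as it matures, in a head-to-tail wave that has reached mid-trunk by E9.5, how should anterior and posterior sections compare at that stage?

The anterior neural tube matures first, so at E9.5 heterozygotes should show clear dorsal staining in anterior sections, weaker or newly appearing staining around mid-trunk, and little or none posteriorly. Wild-type littermates should show no specific signal.

That expectation could fail if the reporter misrepresented the gene. Beta-galactosidase can outlast the transcript, but persistence only marks cells that have already expressed it, or their descendants. It cannot stain posterior tissue that the wave has yet to reach, and accumulation in older anterior tissue would reinforce the predicted difference. A neomycin cassette can alter nearby regulation, but it would have to erase or reverse the order of onset along the axis to change this comparison. With lacZ under the gene's own regulatory elements and one normal allele remaining, there is no particular reason to expect that.

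For a broad map, the straightforward prediction holds: the dorsal neural tube will be blue anteriorly and essentially unstained posteriorly, with the transition near mid-trunk.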